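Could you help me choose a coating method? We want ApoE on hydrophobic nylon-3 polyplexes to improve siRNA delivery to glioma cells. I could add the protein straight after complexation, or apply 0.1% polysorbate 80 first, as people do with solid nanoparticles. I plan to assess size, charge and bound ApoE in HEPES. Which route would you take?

Your assessment records what is present, but your goal takes further steps, and those can fail unseen. Certain mutant mouse livers, for example, stain for the enzyme that makes carbon tetrachloride harmful, yet show no injury from a dose. Your ApoE band could similarly promise activity that never comes, steering you to the worse route.

Take the first. Polysorbate puts more ApoE on polyplexes but all but stops their uptake, even when size and charge look fine. They may dissociate in medium. Add ApoE directly at 12.5 µg/mL for an hour, and judge by flow cytometry against uncoated particles, using trypan blue to quench those stuck outside. Expect around 70% more uptake with a strongly hydrophobic polymer, whereas polyethyleneimine gains little.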